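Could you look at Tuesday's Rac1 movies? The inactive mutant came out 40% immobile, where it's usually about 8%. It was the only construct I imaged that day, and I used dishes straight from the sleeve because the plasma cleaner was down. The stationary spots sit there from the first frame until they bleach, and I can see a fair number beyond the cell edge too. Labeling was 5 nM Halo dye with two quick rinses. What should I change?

From your description, the extra immobile spots are most likely dye stuck to the uncleaned glass, though I haven't seen the movies themselves. Spots beyond the cell edge that sit still until they bleach are typical of this, and the same background under the cell gets counted as immobile Rac1. Two quick rinses probably added to it by leaving free dye behind.

For the next run, I would change these things:

- Clean the glass. Until the plasma cleaner is back, treat the well with 1 M KOH for 15 to 20 minutes, rinse thoroughly with sterile water, and coat as usual. Test one dish first, since alkali can weaken the adhesive.
- Wash longer. Do three rinses, leave the cells in warm, dye-free medium with serum for 20 to 30 minutes, then rinse into imaging medium. Use BSA instead if they need to stay starved.
- Keep 5 nM if it normally gives well-separated spots. If background persists, try 0.5 to 1 nM for 15 minutes, or label in a plastic dish and replate so the glass never sees the labeling solution.
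- Image wild-type alongside the mutant, so you can tell a bad day from a construct effect.

The quickest check uses Tuesday's movies. Compare stationary spots per unit area inside and outside the cells in the first few frames. Going from 8% to 40% requires nearly nine in ten immobile spots to be background, so similar densities would largely settle it. To confirm, put cell-free cleaned and uncleaned dishes through your labeling, imaging before and after dye to separate dirty glass from adsorption. If the excess is mostly under cells and survives cleaning, label untransfected cells to check for nonspecific binding, then verify the plasmid.

I would leave Tuesday's immobile fraction out of the pooled results, because background subtraction is only approximate under a cell. The diffusion coefficient of the mobile population is probably still usable.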